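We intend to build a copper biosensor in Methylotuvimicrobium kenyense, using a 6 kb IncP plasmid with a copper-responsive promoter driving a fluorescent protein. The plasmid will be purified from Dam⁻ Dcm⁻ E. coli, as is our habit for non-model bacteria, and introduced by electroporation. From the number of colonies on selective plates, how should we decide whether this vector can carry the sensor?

Rejecting the vector after blank plates would confuse its suitability with its source. Expected colonies equal DNA mass times efficiency times fraction plated, and efficiency can depend on the E. coli host. In M. alcaliphilum, a plasmid giving colonies from Dam⁺ Dcm⁺ TOP10F gives none from Dcm⁻ or Dam⁻ Dcm⁻ hosts. If missing methylation explains this, your habit could remove something M. kenyense also requires. To isolate the host's contribution, fix the other factors: electroporate 1 µg from each host side by side, three times, plating everything and including a no-DNA control. Build the sensor with the source that repeatedly wins, TOP10F or your own.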